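**Handout: Tests that are easy to pass**

In a tube of saline, Campylobacter with partly impaired flagella can clump and sink like healthy cells. Broth containing a little detergent reveals the difference, possibly by making adhesion harder, provided that the tubes aren't read too late.

Cold detergent extraction is similarly forgiving. Proteins remain insoluble whether their association with membrane rafts is strong or weak, although an intermediate temperature can distinguish the two. In each case, much less than normal function earns a normal score.

**Exercise**

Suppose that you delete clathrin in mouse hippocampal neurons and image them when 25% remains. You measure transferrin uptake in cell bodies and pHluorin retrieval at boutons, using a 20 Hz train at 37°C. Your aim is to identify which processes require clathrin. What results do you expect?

**Solution**

The design samples one level of partial loss, which any process with enough reserve will survive. Retrieval corresponds to settling or cold insolubility, so its dependence may be missed. Here, though, the adjustment needed is further depletion.

Expect transferrin uptake near a quarter of control, with retrieval possibly almost intact. At about an eighth of normal clathrin, retrieval can slow severalfold, even at 37°C. Inhibited uptake is therefore no proof of adequate depletion. Because laboratories report mixed outcomes, test your preparation daily from 70% loss to at least 90%. Quantify clathrin by immunostaining, and graph each process against it before calling either independent.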